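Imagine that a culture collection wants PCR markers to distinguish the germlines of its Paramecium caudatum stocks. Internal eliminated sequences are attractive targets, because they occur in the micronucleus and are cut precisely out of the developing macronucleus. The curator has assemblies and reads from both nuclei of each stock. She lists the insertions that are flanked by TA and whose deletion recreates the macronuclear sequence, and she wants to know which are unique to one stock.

Her list can show nothing where a stock carries two elements. If only a base or a few survive between them, they align as one insertion. Deleting it whole also deletes those surviving bases, so her test rejects it.

Before choosing markers, she should revisit rejected insertions and reassemble sites marked only by read ends. She should find two neighbouring macronuclear TAs, locate them with their spacer inside the germline segment, and split there. Both pieces must be TA-bounded and of credible size, and their removal must recreate the junction exactly. Spanning reads should confirm each split.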